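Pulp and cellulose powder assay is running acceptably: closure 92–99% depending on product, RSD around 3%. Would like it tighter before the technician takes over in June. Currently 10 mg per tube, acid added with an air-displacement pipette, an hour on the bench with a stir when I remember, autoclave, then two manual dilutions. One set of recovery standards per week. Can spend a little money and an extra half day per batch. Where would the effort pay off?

Scale up first, because weighing and wetting 10 mg is probably your largest source of scatter. I would spend the effort in this order:

- Take 100 mg with 1.00 mL of 72% acid, then 28 mL of water, and measure moisture the same day.
- Buy a positive-displacement pipette, since air displacement handles viscous acid poorly.
- Use a 30 °C bath, stir every 10 minutes on a timer, and stagger tubes so each gets an hour.
- Make one dilution by weight, or add fucose after autoclaving as an internal standard.
- Put duplicate recovery standards and a control cellulose in every load.

An RSD of 1 to 2% is realistic. Before June, have the technician run six replicates, and inject one six times to separate instrument scatter from preparation.

If a coarse microcrystalline powder still closes low and leaves residue, it may need longer to dissolve. Ball-mill it and compare one and four hours at room temperature, looking for more glucose with steady xylose.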